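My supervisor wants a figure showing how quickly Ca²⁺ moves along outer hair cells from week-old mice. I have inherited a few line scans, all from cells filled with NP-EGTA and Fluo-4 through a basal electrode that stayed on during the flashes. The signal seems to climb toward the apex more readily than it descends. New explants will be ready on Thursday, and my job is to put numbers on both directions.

I notice that the slow direction points at the electrode. It feeds in unspent cage, which binds Ca²⁺ and probably acts as a drain. Patching alone can slow everything and fake a roughly twofold difference, so more recordings like these would settle nothing, however well defined the solution. On Thursday I'll bath-load the AM esters of both compounds and uncage at either end of intact cells. I'll take speeds from distance versus half-rise time, matching batch and amplitude. The asymmetry goes in the figure only if it survives.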